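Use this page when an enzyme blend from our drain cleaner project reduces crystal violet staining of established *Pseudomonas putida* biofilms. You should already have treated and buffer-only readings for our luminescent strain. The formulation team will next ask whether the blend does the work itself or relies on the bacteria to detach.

1. Prepare 0.5–10% (w/v) sodium azide in assay medium. Preservative doses can leave biofilms responsive and falsely suggest direct digestion. Weigh in the hood, because these quantities can kill.
2. Apply the series and an azide-free control to grown biofilms, logging light every 15 minutes. About 6% for 2 hours is a provisional guide from *Salmonella*, so our strain needs checking.
3. Pretreat using the lowest dose and shortest time that give lasting background readings. Residual activity would confuse the result.
4. Add blend or buffer, each with and without full-strength azide, for 2 and 4 hours. Inhibition is reversible, so monitor a spare plate for returning light.
5. Rinse before staining, since acid and azide release toxic gas. Report 100 × blend absorbance / matched buffer absorbance after subtracting blanks.
6. Check that azide alone preserves biomass. Detachment in darkness then suggests direct action, while detachment only after washout supports cellular involvement. No detachment settles nothing.
7. Run equimolar sodium chloride too, because high salt could inhibit the enzymes themselves.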